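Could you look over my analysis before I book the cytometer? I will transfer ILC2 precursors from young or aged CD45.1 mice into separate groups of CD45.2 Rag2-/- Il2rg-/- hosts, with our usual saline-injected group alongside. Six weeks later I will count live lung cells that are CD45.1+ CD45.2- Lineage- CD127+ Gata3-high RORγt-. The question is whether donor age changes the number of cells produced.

Your gate suits the question. The thing I look for in these transfers is whether a host cell could be credited to the donor. Untransplanted Rag2-/- Il2rg-/- lungs can contain a small Gata3-high population without ST2 or CD25. Not every lab detects it, which is why each should examine its own hosts. When it is present and both partners carry the same CD45 allele, it gets counted as graft output.

Your donors are CD45.1 and your hosts are CD45.2, and you select on that difference before looking at Gata3. Origin is therefore already established. Demanding ST2 and CD25 for that purpose would add nothing and could discard real donor cells.

1. Give both age groups equal precursor numbers and the same conditioning.
2. Exclude doublets and dead cells, then set the allele gates using a CD45.1 lung and your saline group, conditioned like the others.
3. Apply the remaining gates identically to all samples, using counting beads for absolute numbers.

Go ahead and compare donor cells per lung between the two ages with the panel you have.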